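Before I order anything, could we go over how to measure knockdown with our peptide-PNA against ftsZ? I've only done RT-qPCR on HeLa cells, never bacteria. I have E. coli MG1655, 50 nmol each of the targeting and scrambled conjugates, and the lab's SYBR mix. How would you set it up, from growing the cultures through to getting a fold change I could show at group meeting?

I'd pair RT-qPCR with microscopy. The PNA blocks translation, so ftsZ mRNA may fall only modestly even when it works, whereas loss of FtsZ gives obvious filaments.

You'll need RNAprotect Bacteria, lysozyme, RNA columns, DNase, primers and an RT kit with random hexamers, since oligo(dT) won't work here.

- Dissolve the conjugates to 200 µM in water, using low-binding plastic, and warm before use.
- Dilute an overnight culture 1:100 in Mueller-Hinton broth and grow at 37 °C to an OD600 of 0.1 to 0.2.
- Pilot 1.25, 2.5, 5 and 10 µM in 100 µL at that density, since potency depends on cell number. Image after one to two hours and choose the lowest dose giving filaments while scrambled cells look normal.
- Split three independent cultures into targeting, scrambled and untreated tubes of 1 mL each. At 5 µM, this uses 15 nmol per conjugate.
- After 30 minutes, put 0.8 mL into two volumes of RNAprotect, leaving the rest growing for pictures. Mark where the pellet will be, because it may be invisible.
- Lyse with lysozyme, purify, DNase treat and reverse transcribe 100 ng. Include no-RT controls, as there are no introns to span. They should come up at least five cycles later.
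- Run technical triplicates with 80 to 150 bp amplicons and primers of 90 to 110% efficiency. Keep the ftsZ amplicon away from the PNA site, where carryover can interfere. Try gyrA, idnT and hcaT as references and keep the steadiest two.

Subtract the mean reference Ct from the ftsZ Ct, then subtract the matched scrambled value to get ΔΔCt. Fold change is 2^(-ΔΔCt). Do statistics on ΔCt, and show all three replicates beside the micrographs.

If you get filaments with unchanged mRNA, an FtsZ western is the better measure. Without an antibody, measure about 100 cell lengths per condition per replicate.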